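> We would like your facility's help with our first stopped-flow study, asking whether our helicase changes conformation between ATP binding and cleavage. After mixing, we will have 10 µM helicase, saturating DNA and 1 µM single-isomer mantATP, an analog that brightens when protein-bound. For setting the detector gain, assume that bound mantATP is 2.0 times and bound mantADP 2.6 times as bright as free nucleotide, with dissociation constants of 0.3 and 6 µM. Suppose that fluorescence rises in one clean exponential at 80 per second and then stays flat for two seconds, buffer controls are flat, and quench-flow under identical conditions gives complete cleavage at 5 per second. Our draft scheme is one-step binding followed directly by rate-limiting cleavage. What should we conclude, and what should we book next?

At first sight your scheme fits, with binding at 80 per second, cleavage at 5, and nothing visible between them. But that treats a flat trace as evidence that nothing optically interesting happens. Cleavage finishes within those two seconds, and bound mantADP is brighter than bound mantATP, so why is there no second rise?

Let's put in your numbers. With 10 µM helicase and a dissociation constant of 0.3 µM, about 97% of the mantATP binds, giving 1.97 times the free signal. For mantADP at 6 µM, about 61% binds, giving 0.61 times 2.6 plus 0.39, or 1.98. The brighter product and its partial release cancel almost exactly at the concentration you chose.

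Could something else explain the plateau? Quench-flow rules out inactive enzyme, and flat controls argue against compensating photobleaching. Slow product release would give a rise toward 2.6 before any decline. So cancellation, with release fast relative to cleavage, is much the strongest reading, provided your assumed constants hold.

The plateau can therefore hide real transitions, which leaves the fast phase as your evidence for one-step binding. Yet 80 per second could be simple association at about 8 per micromolar per second, or weak, rapid binding followed by a conformational change that produces the brightening. Both can give one clean exponential at a single concentration. They separate when helicase is varied, because the first predicts a linear increase in rate and the second a curve toward a ceiling.

Changing helicase also breaks the cancellation. At 5 µM, the signal should fall from about 1.93 toward 1.69, while at 40 µM it should climb from 1.99 toward 2.39, both at roughly the cleavage rate. That slow phase would reflect product formation and would not itself show a change before cleavage.

I would call your scheme compatible but untested. Book a stopped-flow series at 5, 10, 20 and 40 µM helicase, keeping 1 µM mantATP, saturating DNA and the two-second window. A saturating fast rate would support an intervening conformational step, while a straight line would keep your scheme as the simplest, without excluding a very fast or optically silent change.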